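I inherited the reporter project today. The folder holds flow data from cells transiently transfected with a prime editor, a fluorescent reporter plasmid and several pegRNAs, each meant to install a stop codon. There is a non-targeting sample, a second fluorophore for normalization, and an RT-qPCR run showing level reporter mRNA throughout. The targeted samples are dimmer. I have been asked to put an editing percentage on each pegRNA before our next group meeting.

My first impulse is to call the dimming the editing rate. But what separates those samples from the control? They may contain a stop codon, and they also have a nickase visiting the reporter. That alone can pull protein down somewhat. The non-targeting guide sends nothing there, so I would be crediting both effects to editing.

Does the level mRNA rescue me? It doesn't, because this background can appear with no transcript change, for reasons nobody has established. The second fluorophore only assures me about delivery.

Would it matter much? If I imagine a tenth of copies edited and a tenth of the signal lost to targeting, I keep 0.9 × 0.9 = 0.81. I would claim 19%, nearly twice the truth.

So I need a fresh transfection with replicates. First, I'll repeat editor plus non-targeting guide (N) and editor plus pegRNA (P). Beside them I'll run Cas9 H840A with no reverse transcriptase plus the same pegRNA (K). Every pegRNA gets its own K, with its second nicking guide if it uses one.

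Next, I'll take DNA and fluorescence together at about 48 hours. For a genomic target I would wait about 72.

Then I'll deep-sequence the amplicons. Exact intended edits over all aligned reads is the percentage I was asked for, and I'll count indels separately.

Finally, I'll use the normalized signals to get total loss, 1 − P/N, background, 1 − K/N, and approximate editing-associated loss, 1 − P/K. That last expression is unvalidated. It needs the effects to multiply, the two enzymes to share a background, and edited copies to be dark. I'll plot it against sequencing for each replicate and trust the reads if they diverge.

Until then, my slide can show only protein reduction, with a note that editing is unmeasured and likely smaller.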